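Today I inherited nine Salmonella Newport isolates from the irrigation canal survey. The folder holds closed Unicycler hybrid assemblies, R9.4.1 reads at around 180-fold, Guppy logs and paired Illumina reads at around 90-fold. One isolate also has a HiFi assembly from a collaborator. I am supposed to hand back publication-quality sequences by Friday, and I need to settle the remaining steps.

The usual first move would be NextPolish alone, keeping noisy reads away from such clean assemblies. That would probably strand a few dozen errors in each genome. I suspect many lie in repeats, beyond the reach of Illumina reads, so I do need the nanopore data again.

I will look up the basecalling model in the logs, run medaka once with its counterpart, and follow with four NextPolish rounds. No Racon goes in between. I must not panic at the halfway files, which may hold a couple of thousand errors apiece. Those will be largely homopolymer indels, and NextPolish should bring the total down to single figures. I should not swap in Pilon or ntEdit, since they may leave enough of that damage to put me behind where I would be without medaka.

All this depends on the Illumina coverage having no thin patches, so I will plot depth first. Polisher rankings also vary between datasets. For the isolate with HiFi data, I will finish versions with and without medaka and score only those final sequences against the reference.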